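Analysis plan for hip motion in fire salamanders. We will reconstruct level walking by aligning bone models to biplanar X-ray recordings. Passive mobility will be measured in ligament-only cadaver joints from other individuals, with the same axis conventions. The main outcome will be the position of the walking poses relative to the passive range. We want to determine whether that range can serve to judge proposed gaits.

A simple inside-or-outside score could classify normal walking as impossible. Walking hip extension exceeds the pooled cadaver reading by roughly 20° in at least one individual of this species, and the excess remains when all three rotations are plotted together.

We will pool several cadavers after screening for residual muscle and sparse sampling. We will not excuse an excess by citing their raw spread, which one restricted hip can dominate. We will report endpoints, totals and combined rotations.

Because a measurement offset has not been excluded, alignment checks will precede any increase in torque or limits. A second analyst will use the existing scans to repeat pelvic registration and any X-ray alignment independently, for each disputed pose and its nearest cadaver neighbor. Excesses that vanish or fall within repeat error will count against neither gait nor limit. For the remainder, we will first try comparison with whole-stride poses from living animals.

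Gaits about 20° outside will be retained as unconfirmed. We will exclude only those showing interpenetration, disarticulation or a much greater gap.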